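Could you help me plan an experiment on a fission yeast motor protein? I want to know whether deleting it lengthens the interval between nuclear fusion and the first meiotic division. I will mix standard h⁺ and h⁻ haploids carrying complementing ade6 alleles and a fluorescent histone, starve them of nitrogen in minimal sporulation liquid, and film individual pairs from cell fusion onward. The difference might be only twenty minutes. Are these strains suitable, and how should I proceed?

Your strains are suitable. Trouble can arise when such parents are used to establish an ade6-complemented diploid that is grown up and starved later. That population can include cells that mate or fail to express both mating types, probably because mat1 is unstable, and a bulk DNA profile cannot sort them out. For a small timing difference in that design, I would recommend diploids from nonswitching H1Δ17 parents with two selectable markers.

You will be watching fresh zygotes form from haploids. Each has just received both mating types, with no intervening growth as a diploid, and you will time each one individually. Standard haploids are fine for this.

1. Prepare a wild-type cross and a cross in which both parents carry the deletion, so that neither partner supplies the protein to the mutant zygote.
2. Grow all four parents separately to exponential phase in minimal sporulation liquid with nitrogen and the adenine they need.
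3. Wash them three times in nitrogen-free medium, and mix equal numbers of the two partners for each cross.
4. Mount the mixtures on nitrogen-free agarose pads, and hold both at the same temperature.
5. Image about every five minutes with gentle illumination. Check that filmed wild-type zygotes sporulate as well as those in unilluminated areas.
6. For every pair that you see fuse, record the times of nuclear fusion and first division. Subtract the first from the second, so that variation in when cells mate does not enter the interval.
7. Count zygotes that fail at either step separately, since omitting them could hide a severe defect.
8. Repeat with independent cultures on different days, and compare the genotypes within each day.

Go ahead with the haploids you have, and conclude that the deletion lengthens the interval if the delay recurs across those independent crosses.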